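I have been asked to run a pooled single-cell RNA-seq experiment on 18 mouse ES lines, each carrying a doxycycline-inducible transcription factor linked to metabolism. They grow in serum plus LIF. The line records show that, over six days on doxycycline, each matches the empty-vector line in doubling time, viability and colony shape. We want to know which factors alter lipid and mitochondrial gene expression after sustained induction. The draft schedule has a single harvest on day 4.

Could waiting four days cost me anything? It would if some factors drove cells out of pluripotency. Such cells divide more slowly and die more often while their undifferentiated neighbors multiply, so I would harvest at about 24 hours to catch the strongest factors. But these lines grow and survive like the control under induction for longer than my experiment lasts. Each should therefore hold its share of the pool. I will mix them equally, collect on day 4 as drafted, and compare each factor's cells with the empty-vector cells.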